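One end of a maize transposon insertion can give piles of reads while the other gives none, although the plant contains them in equal numbers. Each junction has its own sequence, which probably affects amplification and alignment. Demanding both ends therefore throws away real insertions. What I take from this reading is that equal amounts going into PCR needn't be equally visible afterwards.

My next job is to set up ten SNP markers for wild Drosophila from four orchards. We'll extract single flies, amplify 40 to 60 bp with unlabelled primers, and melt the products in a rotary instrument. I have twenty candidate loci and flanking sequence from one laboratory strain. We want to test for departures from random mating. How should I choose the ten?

I'm also relying on two sequences that start one-to-one staying that way, and any preference in copying would break that. A heterozygous fly's chromosomes are my two junctions. If one differs from the laboratory strain under a primer, it may fall behind, and I'd mistake the missing heterozygotes for nonrandom mating. The maize remedy, accepting either end, won't transfer, because I need to see both alleles.

Protecting just the 3' ends may not suffice. In plants, a 5' mismatch can carry a heterozygote's curve confusingly close to the matched allele's homozygote, probably by weakening annealing to the other chromosome. I'll look for that in six flies per orchard, on both normalised and derivative plots. Where a second heterozygote shape repeats, I'll sequence 500 bp from outside primers in that fly, a typical heterozygote and a homozygote. Any assay with a variable primer site gives way to a spare.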